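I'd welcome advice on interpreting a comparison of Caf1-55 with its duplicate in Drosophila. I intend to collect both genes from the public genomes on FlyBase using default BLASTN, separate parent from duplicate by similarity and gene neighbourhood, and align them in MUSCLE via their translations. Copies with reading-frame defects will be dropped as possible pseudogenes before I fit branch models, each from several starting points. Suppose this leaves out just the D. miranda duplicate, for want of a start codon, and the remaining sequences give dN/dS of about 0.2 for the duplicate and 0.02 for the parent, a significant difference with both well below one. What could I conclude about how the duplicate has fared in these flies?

The natural reading is that the duplicate has been retained under purifying selection, while its protein has evolved much faster than the parent's. A dN/dS of 0.02 indicates very strong conservation. A value of 0.2 is ten times higher, but still implies that roughly four-fifths of amino acid changes have been removed relative to the neutral expectation. A copy that had been functionless throughout would be expected to approach one.

The D. miranda exclusion deserves a moment's thought, because a missing start codon could be a sequencing or assembly error in an intact gene. For that to alter your conclusion, restoring this one sequence would have to erase the tenfold contrast or lift the duplicate's ratio towards one. Neither is realistic. Your estimates come from the other sequences, whose substitutions stand whatever happened in D. miranda. That species is also very close to D. pseudoobscura and D. persimilis, so alongside either it would add only a short branch with few changes. The possible error would matter for a claim that D. miranda has lost the gene, but your comparison does not depend on that claim. Simply report the copy as excluded for lacking an identifiable start codon in the assembly.

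So the straightforward reading holds. In the species analysed, the duplicate has been maintained as a protein-coding gene under selective constraint, and is very probably functional, while accumulating amino acid changes at about ten times the parent's rate relative to synonymous change. Weaker constraint after duplication is the simplest explanation. Because branch models average over sites and time, some adaptive substitutions could also contribute, but these ratios alone do not demonstrate positive selection or a new function.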